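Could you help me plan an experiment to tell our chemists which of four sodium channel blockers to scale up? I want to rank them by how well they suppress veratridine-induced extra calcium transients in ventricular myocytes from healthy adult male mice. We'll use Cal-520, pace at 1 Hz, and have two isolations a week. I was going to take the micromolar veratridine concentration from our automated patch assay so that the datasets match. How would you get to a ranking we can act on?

Your ranking depends most on the veratridine dose, and I would start at 20 nmol/L. In intact mouse myocytes paced as you describe, that triggers unpaced transients within minutes, and sodium channel blockers reduce them. Higher doses appear to cause irreversible calcium overload and hypercontracture. The patch concentration suits a current measurement, but here it could make all four compounds look inactive by damaging cells beyond rescue.

1. Settle the dose before using any compound. The point where overload begins isn't established, so assign a few separate cells from the same isolations to vehicle, 20 nmol/L and your patch concentration. Pace and image them for the full protocol duration, including the time needed for washout.

2. Count unpaced events and cells with extreme, lasting shortening. Choose a dose that sustains events above vehicle while cells survive, and use it for all four compounds.

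3. Keep pacing, temperature and bath calcium constant, and spread the compounds across isolations.

4. Select cells with regular transients and no unpaced events. Record a baseline at 20 Hz, saving the stimulus times with the trace.

5. Superfuse veratridine for more than two minutes, followed by veratridine plus one compound for more than two minutes, imaging at the same rate.

6. In the final 50 seconds of each condition, count the peaks that do not coincide with a stimulus.

7. Wash out the compound while keeping veratridine in the bath, and count again. Returning events support the conclusion that the compound caused the reduction.

8. Compare each cell's count on the compound with its count in veratridine alone, and summarize the reductions for each blocker.

Fewer events alone won't prove selective block of late sodium current, so describe the result to your chemists as a ranking of cellular rescue. Put forward the compound that most consistently lowers the count in surviving, regularly paced cells, with events returning on its removal.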